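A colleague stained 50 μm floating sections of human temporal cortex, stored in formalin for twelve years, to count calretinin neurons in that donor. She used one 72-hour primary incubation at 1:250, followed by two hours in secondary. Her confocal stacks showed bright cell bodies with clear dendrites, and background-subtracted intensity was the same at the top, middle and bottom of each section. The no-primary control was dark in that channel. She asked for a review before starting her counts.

She can begin counting. The concern with brain stored this long is that some antibodies label weakly, or only near the cut surfaces, after a single incubation. Cells in the interior then go uncounted. That pattern calls for one or two extra 72-hour rounds of fresh primary at the usual dilution, with three primary and two secondary rounds for 100 μm sections. An 18–24 hour ultraviolet exposure before staining reduces any autofluorescence covering the weak signal.

Her labeling, however, is as bright in the middle as at either face. Incomplete penetration would have left the center dim, so this antibody has evidently reached the whole thickness. The clear dendrites and dark control also support reading the signal as real labeling. Many antibodies work in a single round even in old tissue, and extra rounds here would cost three to six days with nothing to correct.

She should keep her protocol, sample fields systematically from a random start, and count with her usual optical disector and guard zones.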